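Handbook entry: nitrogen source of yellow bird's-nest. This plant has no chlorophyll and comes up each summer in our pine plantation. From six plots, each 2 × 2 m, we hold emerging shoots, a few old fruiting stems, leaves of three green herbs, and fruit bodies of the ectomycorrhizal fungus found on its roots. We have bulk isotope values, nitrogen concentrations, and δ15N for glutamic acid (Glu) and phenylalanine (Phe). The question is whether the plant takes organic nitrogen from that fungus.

These values arise from two transfers. The fungus first raises Glu, as most consumers do. The plant then leaves Glu almost unchanged but raises Phe by roughly 10–20‰, probably through deamination during phenylpropanoid synthesis. Subtracting Phe from Glu cancels the two rises, so the standard trophic position comes out near or below 1 even in a fungus-fed plant.

1. Group samples by plot, because the comparison depends on having several green references from the same ground.
2. Use the emerging shoots, free of fungal tissue. Lignified stems can read a few per mil higher in both amino acids.
3. Calculate ε = δ15N(shoot) − mean δ15N(plot herbs), once for Glu and once for Phe. This step matters most, because keeping them apart preserves both rises.
4. Compare each ε with the scatter among the herbs to rule out background variation. Around 15‰ is a guide for ectomycorrhizal partners, but it is no threshold, and εPhe need not exceed εGlu.
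5. Calculate shoot minus fruit body for each amino acid to isolate the second transfer. Do not expect their Phe values to match.
6. Report support for uptake if both ε values are clearly positive and Phe has risen more than Glu over the fungus. An ε near zero gives no support, although inorganic uptake can dilute a real signal.
7. Check the fungal reference with (Glu − Phe + 8.4)/7.6 + 1, which should give about 2–3. See whether bulk δ13C, δ15N and nitrogen concentration agree with your conclusion.
8. State the limits so that readers do not overinterpret the result. The expected offsets rest on little evidence, the mechanism is untested, and shoots are being compared with leaves. The pattern shows neither carbon transfer nor degree of dependence, and proof of transfer needs tracers.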